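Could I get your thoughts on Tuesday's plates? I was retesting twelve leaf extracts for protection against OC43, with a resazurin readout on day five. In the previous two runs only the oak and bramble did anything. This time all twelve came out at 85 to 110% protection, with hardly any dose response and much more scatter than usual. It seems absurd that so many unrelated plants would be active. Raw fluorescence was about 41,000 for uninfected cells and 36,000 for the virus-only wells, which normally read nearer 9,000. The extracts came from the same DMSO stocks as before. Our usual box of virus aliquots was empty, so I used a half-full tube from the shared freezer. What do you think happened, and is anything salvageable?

The infection almost certainly failed, probably because the borrowed tube had lost titre through freezing and thawing, or held a different or weaker stock. Your assay window shrank from about 32,000 to 5,000 units, so a 1,000-unit wobble now means 20% protection.

The protection figures are unusable, though the plates suggest little toxicity at these doses. Your earlier oak and bramble results stand.

- Obtain a verified stock, titrate it on your cells under assay conditions and freeze single-use aliquots.
- Repeat at your original MOI, including a positive control such as remdesivir.
- Check for cytopathic effect before adding resazurin, and accept plates only with virus controls near their usual quarter of the uninfected signal and Z′ around 0.5 or better.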